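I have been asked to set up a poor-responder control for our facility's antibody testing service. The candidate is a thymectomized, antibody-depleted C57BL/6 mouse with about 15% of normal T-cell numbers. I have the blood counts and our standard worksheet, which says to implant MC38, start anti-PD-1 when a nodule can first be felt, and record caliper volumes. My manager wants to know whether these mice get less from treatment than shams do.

Following the worksheet, I could wrongly call these mice unimpaired, since few T cells may suffice against tiny MC38 tumors. Laboratories disagree about whether bigger ones respond, so I will first pilot anti-PD-1 against isotype in both hosts at several sizes, including 100–200 mm³.

If advanced tumors resist even in shams, I will give every arm 12 Gy locally and 4 mg/kg intraperitoneal cisplatin at 100–150 mm³, then antibody 2, 5 and 8 days later. Shams should then benefit while depleted mice do not. That expectation rests on thin evidence, so I must pilot it too.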